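You fuse a reporter to a bacterial protein, see no delivery into host cells, and declare that it isn't secreted. Too quick! Move the reporter to the other end and delivery may be efficient, although a relative prefers the original arrangement. Possibly the reporter hides a signal or upsets folding.

Now take the TRPM2 ion channel. Three HA tags on its tail nearly abolish the human channel's peroxide response, yet give the sea anemone channel a response it normally lacks, probably by disturbing the adjacent domain. In both cases, what a tag does to one family member is a poor guide to the next.

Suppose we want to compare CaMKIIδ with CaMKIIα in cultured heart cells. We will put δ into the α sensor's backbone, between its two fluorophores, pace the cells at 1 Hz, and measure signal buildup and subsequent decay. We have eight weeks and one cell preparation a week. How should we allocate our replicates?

Once again, a relative is inheriting someone else's tags. The function at stake, like delivery or gating before, depends on unobstructed contacts: CaMKII subunits must assemble so that neighbours can phosphorylate each other and stay active. Poorly assembled δ should seem to forget each beat sooner, and eight preparations would simply reproduce the error.

We don't know that δ suffers this. We do know that a design preserving α holoenzymes gives many smaller species with β in lysate, so verify assembly before spending replicates. Give the first fortnight to fluorescence size-exclusion chromatography on Superose 6, comparing each sensor with its singly tagged isoform and excluding cleavage by gel. If δ has excess late peaks, revise the linkers or tag positions and size it again. Once both pass, image them side by side in every remaining preparation, including autophosphorylation mutants, which should decay faster.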